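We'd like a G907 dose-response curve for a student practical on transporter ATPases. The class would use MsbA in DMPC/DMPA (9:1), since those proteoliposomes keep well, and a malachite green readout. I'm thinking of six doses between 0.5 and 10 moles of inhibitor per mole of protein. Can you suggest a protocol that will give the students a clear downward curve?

Run a pilot in POPE/POPG (4:1) alongside your DMPC/DMPA before you settle the class doses. MsbA is active in both, but they differ greatly in how much G907 they require. Your highest dose, a tenfold excess, lowers activity in POPE/POPG. Substantial inhibition in DMPC/DMPA comes at about 300-fold, so the students could draw an almost flat line and decide that the compound does nothing. Weaker entry of G907 into that bilayer is one possible reason, though the pilot is useful whatever the cause.

Split one protein preparation between the two mixtures at equal lipid-to-protein ratios. Give each a solvent control and 10-, 100- and 300-fold excesses, keeping the final solvent concentration constant. Preincubate everything together, for example for an hour at room temperature, then measure initial rates at one temperature. Divide each rate by the control rate for its own lipids.

If the pilot shows the expected lower dose requirement in POPE/POPG, give the class those proteoliposomes and spread the six doses across the range where activity falls.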